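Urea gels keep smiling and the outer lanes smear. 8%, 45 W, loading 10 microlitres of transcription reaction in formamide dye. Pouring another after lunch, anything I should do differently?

Most likely the gel is running too hot in the middle, with salt from the reaction adding to the smear.

1. Drop to about 30 W, assuming large plates, and aim for 45 to 50 °C on the glass. A minigel needs only about 180 to 200 V. Clamp on an aluminium plate to spread the heat.
2. Pre-run for 30 minutes and flush the urea from the wells immediately before loading.
3. Load 2 to 3 microlitres of reaction in at least an equal volume of dye, heated at 95 °C for three minutes.
4. Skip the outer two lanes on each side, filling them with dye in transcription buffer.

If the front straightens but bands still smear, ethanol precipitate the samples. If only the edges stay bad, check for leaking spacers.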